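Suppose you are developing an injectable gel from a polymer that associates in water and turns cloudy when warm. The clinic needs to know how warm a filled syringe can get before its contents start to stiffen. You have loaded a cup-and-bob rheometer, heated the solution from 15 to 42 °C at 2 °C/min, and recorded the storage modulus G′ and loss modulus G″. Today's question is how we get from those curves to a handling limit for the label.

Most of us would read off the G′ upturn and subtract a little for sample lag. But that assumes we know which way the error runs. In this fixture, quick heating can make the transition read too low, and subtracting would make matters worse.

Why? One plausible, untested explanation is that the sensor warms after the liquid does. Reading minus true temperature is roughly heating rate times (sample lag minus sensor lag). A sensor half a minute behind would put our ramp one degree low.

Laboratories disagree about this effect, so ask your own instrument. Run fresh portions at 0.2, 0.5, 1 and 2 °C/min, and plot onset against rate. The trend gives you the direction, and the flat region at slow rates gives you the value. Verify it with a thermocouple in the liquid.

Now set your handling limit below that value, with a margin. And please don't call it the gelation temperature. The upturn can signal a pre-gel state, ahead of both setting and clouding. To show that the product gels in the body, find where G″/G′ becomes independent of frequency in isothermal sweeps.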